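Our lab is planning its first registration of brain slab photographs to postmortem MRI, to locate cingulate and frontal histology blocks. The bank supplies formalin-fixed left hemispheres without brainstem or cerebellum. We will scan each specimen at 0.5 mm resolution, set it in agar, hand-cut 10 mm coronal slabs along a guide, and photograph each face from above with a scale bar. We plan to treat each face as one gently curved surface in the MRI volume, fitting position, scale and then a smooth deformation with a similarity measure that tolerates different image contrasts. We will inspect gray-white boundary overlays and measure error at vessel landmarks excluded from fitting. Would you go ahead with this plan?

The assumption carrying the most weight is that each face is one smooth surface in the scan, so let's try to break it. A coronal cut can leave separate islands of tissue, with the anterior temporal lobe being the familiar anatomical example. If those shift or tilt independently, no gentle deformation will describe the whole face. But you are embedding in agar before cutting, which supports the pieces, and the brainstem and cerebellum are already gone. Your cingulate and frontal targets also lie in the main body of the slab. I don't see a case for fitting pieces separately.

Could the knife wander too much? Hand cuts are imperfect, but a guide and firm, fixed tissue should mainly leave tilt and mild bowing, which your model allows. Slabs 10 mm thick should hold their shape reasonably well. And since the scan comes after fixation, most shrinkage is already shared by both images.

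The photographs could mislead on size if the scale bar lies below the cut face, but you fit scale, and shooting from above limits perspective distortion. Opposing faces appear mirrored, though with a known left hemisphere and an obvious medial surface, there is no symmetrical partner to match by mistake.

Fixation does alter MRI contrast, and neighboring frontal sections can look alike, so I wonder most about a convincing fit at the wrong depth. Your similarity measure addresses the contrast, and 0.5 mm voxels put several samples across the cortex, preserving the folding pattern that distinguishes levels. A flexible warp could still flatter the gray-white overlays, since those boundaries help drive the fit. It would be unlikely to bring the excluded vessels into agreement as well, so you already have an independent test for that failure, along with a measure of how closely the blocks can be located.

I can't predict the exact error before the first specimen, but I'm fairly confident the model suits this preparation and that your validation would expose a poor fit. I would go ahead as you describe.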